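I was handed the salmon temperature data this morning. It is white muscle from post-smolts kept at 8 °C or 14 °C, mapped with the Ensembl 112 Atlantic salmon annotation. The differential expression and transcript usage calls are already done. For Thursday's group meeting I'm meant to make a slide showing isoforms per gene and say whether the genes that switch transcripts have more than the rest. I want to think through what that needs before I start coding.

Transcript counts in this release stop at ten per gene. That looks like a pipeline limit, though I have no confirmation, so any ten could stand for something larger. If my switching genes hit ten more often, a straight average would probably undersell their lead.

I'll tally the complete GTF first to see the edge myself, and ask whether we have long reads for those genes. The slide's axis will finish at "10 or more", with each group's share at ten printed beside it.

For means, the tens come out of every group, background too, although they stay in the temperature analyses. I must caption these as means for genes below ten. Trimming drags them down further, and I can't claim it fixes bias.

"The rest" has to mean genes that cleared the usage filters, because one-isoform genes could never switch.

Then I'll permute Wilcoxon labels within expression bins, first without the tens and again with them tied on top. If the answers split, I'll say the finding depends on counts we can't pin down. Either way, I'm only describing annotated isoforms.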